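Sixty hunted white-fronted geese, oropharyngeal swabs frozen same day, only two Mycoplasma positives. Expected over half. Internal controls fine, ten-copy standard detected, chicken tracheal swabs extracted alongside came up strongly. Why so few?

My best bet is that the result is real for the throat and you sampled the wrong site. Goose mycoplasmas favour the cloaca and genital tract, even in healthy wild birds, so throat swabs miss most carriers. Over half is plausible for cloacal swabs, though rates may vary with population and season. Swab the cloacas if you still have the carcasses, rotating against the wall 1 to 2 cm inside the vent. Next time, take paired cloacal and oropharyngeal swabs, plus phallus swabs from males.

The next possibility is primer coverage, since chicken positives don't prove you can detect goose species. Check against M. anserisalpingitidis first, then M. anseris and M. cloacale. Less likely, the swabs collected little material, so sample soon after shooting and avoid blood and food.

Meanwhile, run your existing extracts with an independent genus-wide 16S PCR and a host gene assay, sequencing any positives. Extra positives implicate the primers, while weak host signal implicates sampling. If neither appears, report about 3% oropharyngeal detection, making clear that this doesn't show carriage is rare.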